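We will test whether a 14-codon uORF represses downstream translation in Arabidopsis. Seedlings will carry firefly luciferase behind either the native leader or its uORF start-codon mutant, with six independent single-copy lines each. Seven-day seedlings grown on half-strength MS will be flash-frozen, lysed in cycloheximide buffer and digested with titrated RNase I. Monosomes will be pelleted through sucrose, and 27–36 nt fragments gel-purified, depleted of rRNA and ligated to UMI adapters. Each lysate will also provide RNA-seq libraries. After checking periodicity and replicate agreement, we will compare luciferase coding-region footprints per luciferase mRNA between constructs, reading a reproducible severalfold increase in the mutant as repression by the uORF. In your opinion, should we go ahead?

Removing the start codon could change more than translation, so we should check what else might move the ratio. A translated uORF can trigger nonsense-mediated decay, leaving the native construct with less mRNA. That is less likely with only 14 codons, and we divide by luciferase mRNA from the same lysate anyway. Insertion position mainly affects transcript abundance too, and six independent single-copy lines per construct make a consistent positional artefact unlikely.

Next we ask whether library biases fall equally on both constructs. Nuclease preference, ligation and rRNA depletion all depend on sequence, but we are counting the same luciferase coding sequence on both sides. The differing leader lies outside that region. Titrated digestion and the periodicity check support the fragments being real footprints, the 27–36 nt window captures the main full-length population, and UMIs handle amplification duplicates. One reporter is also unlikely to shift the background against which the libraries are normalized.

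Cycloheximide can distort ribosome density around start codons, which would matter if our claim rested on the height of a uORF peak. Here it is added after flash-freezing, and we sum over a long coding region. Footprint density can also rise when elongation slows, but identical codons in identically grown seedlings give us little reason to expect a severalfold speed difference. Finally, the mutation might alter leader folding or transcription start selection. A minimal start-codon change is much less likely to produce a large effect that way than by removing upstream initiation, and the RNA-seq coverage should expose gross transcript changes.

Yes, we should go ahead as planned. I am fairly confident that the risk of these artefacts producing a reproducible severalfold increase is low, and we could reasonably read such an increase as repression by the uORF under these growth conditions.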